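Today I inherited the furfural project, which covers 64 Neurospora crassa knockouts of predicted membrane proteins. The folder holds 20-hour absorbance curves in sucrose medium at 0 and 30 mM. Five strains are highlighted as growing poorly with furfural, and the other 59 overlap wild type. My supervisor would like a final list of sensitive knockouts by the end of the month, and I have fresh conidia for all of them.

My first impulse is to retest the five, but that could never recover anything missed among the 59. A knockout can look ordinary in wells and be plainly sensitive on agar, perhaps because early absorbance says little about continued hyphal extension. How often this happens is unknown, so I will plate all 64.

I also need a stronger dose. I will calibrate wild type in each format at 0, 15, 30 and 60 mM, stay with sucrose, and screen at one moderate and one harsh concentration.

On agar, I need equal spots, untreated controls, concurrent wild type and three independent replicates. Even wild type may sit still for nearly two days, so I will measure radii for several days, noting the wait and then the slope. My score is the knockout's treated/untreated slope ratio divided by wild type's, with sensitivity falling below one.

In wells, I will keep lag delay and endpoint inhibition apart. Anything reproducibly worse than the wild-type scatter, in either format, goes forward to complementation and germination counts at four and six hours.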